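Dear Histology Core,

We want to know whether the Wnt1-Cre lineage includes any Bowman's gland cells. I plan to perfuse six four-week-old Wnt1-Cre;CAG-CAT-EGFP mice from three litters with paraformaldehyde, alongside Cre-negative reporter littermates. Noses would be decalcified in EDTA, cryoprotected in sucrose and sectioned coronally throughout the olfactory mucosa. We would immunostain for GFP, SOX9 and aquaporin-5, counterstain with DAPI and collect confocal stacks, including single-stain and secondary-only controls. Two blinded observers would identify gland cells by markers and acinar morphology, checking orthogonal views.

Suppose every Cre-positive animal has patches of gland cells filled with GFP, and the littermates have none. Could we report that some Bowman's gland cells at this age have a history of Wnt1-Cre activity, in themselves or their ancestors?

The nearest source of misleading GFP is what I would consider first. Bowman's glands sit among neural crest-derived ensheathing cells and mesenchyme, which this cross should label strongly. Their processes can be thinner than a micrometre and lie directly against an acinus. However, a gland cell is roughly ten micrometres across, compared with a confocal depth resolution of roughly one or two. A wrapping process could create a bright rim, but it should not fill a marker-positive cell in orthogonal views. SOX9 alone would be ambiguous, but aquaporin-5 and acinar morphology make mistaken identity unlikely.

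I next wonder whether the glands could glow without recombination. Secretory granules can autofluoresce or bind antibodies, and a strong promoter might give slight read-through of the CAT cassette. Those effects should be equally strong in Cre-negative reporter littermates, which are blank. Single-stain controls address bleed-through. Transfer of GFP from neighbours would probably yield faint vesicles, far short of the amount needed to fill patches of cells. EDTA is gentle on the antigen, and signal lost during processing would tend to hide positive cells.

Timing matters more for interpretation. Recombination needs only a brief period of Cre expression, and roughly six weeks separate early neural development from collection. The label could therefore have arisen in neural crest, in another embryonic population or through later ectopic transgene expression. That would undermine a claim of neural crest origin or endogenous Wnt1 expression, but your wording makes neither claim and covers all these routes. An allele recombined in a parent's germline should give widespread labelling, which fits poorly with discrete patches. Incomplete recombination would underestimate the number of cells, which does not threaten a statement about some of them.

I would go ahead as planned. Given that result, I am confident that the risk of falsely assigning GFP to gland cells is small, and you could report that some Bowman's gland cells at four weeks have a history of Wnt1-Cre activity in themselves or their ancestors.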